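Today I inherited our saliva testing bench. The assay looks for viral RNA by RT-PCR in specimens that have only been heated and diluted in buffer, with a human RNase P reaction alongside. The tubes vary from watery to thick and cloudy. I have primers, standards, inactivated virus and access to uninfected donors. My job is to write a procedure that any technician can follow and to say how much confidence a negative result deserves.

My instinct with uneven material is to vortex it right before sampling. Here that could cost me positives. Nothing has been purified away, and the solids I would stir up probably interfere with the reaction, sometimes pushing Ct past the cutoff.

So the order of operations matters most. I will specify heating at 95 °C for 30 minutes, cooling unopened, and adding one volume of 2× TBE-Tween. That is the last moment for mixing. A timer then runs for a minimum of five minutes while the tubes stand at room temperature. The technician takes 5 µL from well above the deposit and adds it to 15 µL of master mix. Any agitation, even pipetting up and down between replicates, restarts the timer. I won't allow a spin as a shortcut until I have tested it.

How sure am I? The support comes from spiked material and one detection chemistry, and findings elsewhere vary. I should see it in my own hands, and I shouldn't assume it applies to extracted RNA.

My standard curve and detection limit will determine the cutoff. Next I need a few dozen negative donors, handled individually so that a pool doesn't conceal their differences. Each specimen gets about a million genome copies per mL of inactivated virus before processing, then runs in replicate both stirred and settled. I will tally detections and calculate how far each Ct lags its expected value. With full efficiency, two raised to that lag is the apparent fold loss. Every primer set must prove itself in saliva.

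As for negatives, I expect some to be wrong even then. Viral signal can vanish from a normal-looking specimen with perfectly good RNase P. I will investigate doubts by spiking a separate aliquot. A failed spike or continuing suspicion of infection will trigger extraction or swabbing, since I can't count on diluting or reheating.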